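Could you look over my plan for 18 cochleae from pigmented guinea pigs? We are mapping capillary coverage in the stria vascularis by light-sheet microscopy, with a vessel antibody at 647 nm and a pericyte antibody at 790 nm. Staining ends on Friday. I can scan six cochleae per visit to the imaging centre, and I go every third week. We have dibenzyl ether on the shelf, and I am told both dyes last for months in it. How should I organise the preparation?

The usual approach is to clear all 18 and leave them in dibenzyl ether (DBE), but lasting dyes do not guarantee a steady background. In mouse cochleae, the stria develops its own fluorescence after one to two weeks in DBE, at 647 nm and especially 790 nm. It can become brighter than the antibodies, so your later visits could record false pericyte coverage.

I would use ethyl cinnamate, in which signal and background hold for several weeks. Take the agarose-embedded cochleae through 20, 40, 60, 80 and 100% ethanol for an hour each, fresh 100% overnight, and ethyl cinnamate at least overnight. Your larger specimens may need longer. Store them dark at room temperature, and never rock them, since that can rupture the organ of Corti.

Try one first, because more strial pigment remains. If it hides the capillaries, clear six in DBE before each visit and scan within a week.

These timings rest on qualitative mouse observations, so track controls without primary antibody across your whole schedule. Rising strial brightness marks your storage limit.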